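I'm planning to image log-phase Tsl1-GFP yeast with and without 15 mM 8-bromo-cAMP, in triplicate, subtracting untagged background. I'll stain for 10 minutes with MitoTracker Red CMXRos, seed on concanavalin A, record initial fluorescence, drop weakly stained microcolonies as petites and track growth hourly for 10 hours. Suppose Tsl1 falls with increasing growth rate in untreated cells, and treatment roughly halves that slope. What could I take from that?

If I imagine this conclusion turning out wrong despite clean replicates and background subtraction, the first step I suspect is the petite filter. Untagged cells can't tell me whether a slow, bright microcolony was a petite that stained just well enough to pass. If such cells had high Tsl1, they could steepen the slope.

To create the relationship, though, escapees would have to supply much of the slow, bright population. To explain its halving, their contribution would also have to change substantially with treatment. Petites are usually a minority, their low membrane potential is exactly what the stain detects, and a short treatment won't remove them. Tsl1 is also a stress-regulated trehalose synthase subunit, so higher expression in slow, respiration-competent cells is physiologically expected. I think leakage is a minor contributor. I would check by tightening the staining threshold in the existing data and confirming that both slopes hold and that similar fractions are excluded in each condition.

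The other thing those controls can't see is what a slope means on the chosen scale. Activating PKA restrains Msn2 and Msn4, which drive TSL1. If every cell's signal simply halved, the slope on a linear scale would halve too, with the relative difference between slow and fast cells intact. That is plausible, but it affects how I describe the treatment effect without making it spurious. Comparing log fluorescence over the shared growth-rate range would separate the two, provided the signals stay clearly above background.

I would take the result as evidence that slower-growing non-petite cells carry more Tsl1, and that 8-bromo-cAMP weakens that dependence in absolute terms, consistent with cAMP/PKA regulating the slow-growing, high-Tsl1 state. If the flattening persists on a log scale, I would also say it partly uncouples expression from growth. It wouldn't show that Tsl1 itself slows growth.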